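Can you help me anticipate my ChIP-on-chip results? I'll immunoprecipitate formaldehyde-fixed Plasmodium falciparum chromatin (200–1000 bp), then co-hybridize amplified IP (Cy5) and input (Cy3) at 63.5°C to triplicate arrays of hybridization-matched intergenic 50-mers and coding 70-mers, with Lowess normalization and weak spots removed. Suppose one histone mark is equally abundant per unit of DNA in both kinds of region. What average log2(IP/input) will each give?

The most visible difference between your two kinds of region is the probes. Intergenic 50-mers target extremely AT-rich DNA and may be dimmer than coding 70-mers despite the matching. However, each spot compares IP and input on the same probe, so a probe that captures half as much does so in both channels and leaves the ratio unchanged. Background or a restricted dynamic range could compress real enrichment, but here there is no difference to compress. Intensity-dependent dye bias could create an offset in dim spots, though Lowess and removal of weak spots address that directly.

Amplification is the other place where cancellation could fail. AT-rich fragments can be under-recovered and amplify poorly, but the input comes from the same sheared chromatin and is also amplified, so the shared bias divides out. What survives is any difference between the two, for example if scarce IP material needs many more cycles or contains longer fragments. To produce a gap of 0.5 log2 units, intergenic DNA would have to be represented about 1.4 times differently relative to coding DNA in one channel alone. With the same amplification protocol and similar starting amounts, I would expect much less. If the starting amounts differ greatly, amplifying input diluted to the IP's level would remove most of that asymmetry.

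You should therefore expect an average log2(IP/input) close to zero for both intergenic and coding probes, with any residual offset roughly a tenth or two of a log2 unit. Equal abundance per unit of DNA gives both classes the same underlying ratio, and Lowess centres that common value on zero. This holds even if the mark is plentiful everywhere, because zero represents the array-wide average occupancy.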